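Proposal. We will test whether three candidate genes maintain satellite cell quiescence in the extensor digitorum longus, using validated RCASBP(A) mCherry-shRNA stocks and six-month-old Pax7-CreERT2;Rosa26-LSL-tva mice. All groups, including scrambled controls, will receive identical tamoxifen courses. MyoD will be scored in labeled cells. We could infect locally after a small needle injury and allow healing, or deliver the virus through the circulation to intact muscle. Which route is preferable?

Review. Tamoxifen side effects are the obvious objection, but every group shares them.

My concern is that the first route buys efficient delivery by disturbing the condition you want to explain. Whenever preparation causes the same change as the treatment, the contrast with controls shrinks or changes its meaning. Before paying that price, one should ask whether less efficient delivery would suffice.

The needle is there because RCAS favors dividing cells. But injury activates satellite cells within minutes, so you would be testing their return to rest. A gene needed for that return could be wrongly credited with maintaining quiescence, while lingering activation could conceal a true maintenance gene.

Take the second route. Concentrated RCAS given repeatedly by tail vein can reach enough TVA-expressing cells in uninjured muscle to score a knockdown, possibly because avian retroviruses have a looser need for mitosis than murine leukemia virus. Wait three days after tamoxifen, inject daily for three days, and fix the muscle three weeks after the final dose. Controls should show over 95% Pax7 and under 5% MyoD among labeled single cells. Look for increases in MyoD and in labeled fibers per labeled single cell.

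Since other groups report mixed success, please budget for a pilot that measures the labeled share of Pax7+ cells, with TVA-negative mice for background and EdU during dosing to reveal any bias toward dividing cells.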